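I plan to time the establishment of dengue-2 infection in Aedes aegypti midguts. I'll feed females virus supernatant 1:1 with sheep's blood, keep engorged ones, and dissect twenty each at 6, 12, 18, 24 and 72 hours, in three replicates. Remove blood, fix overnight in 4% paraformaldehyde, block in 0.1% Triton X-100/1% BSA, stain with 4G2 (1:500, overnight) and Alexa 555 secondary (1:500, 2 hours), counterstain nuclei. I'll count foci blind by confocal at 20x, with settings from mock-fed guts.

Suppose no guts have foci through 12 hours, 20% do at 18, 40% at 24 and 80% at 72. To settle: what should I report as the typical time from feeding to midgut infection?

The obvious reading is about 24 hours, since half of the eventual 80% of guts are positive by then.

However, 4G2 detects envelope protein, and a cell becomes visible only after the virus has entered, replicated its RNA and made plenty of that protein. This takes many hours, plausibly most of a day, and a single faint cell is easily missed at 20x. The lag is therefore about as large as the interval being measured, and it always makes infection look later. Entry probably occurs within the first few hours after feeding, so many guts negative at 6 and 12 hours would already be infected. Mock-fed settings and blind counting cannot recover that missing signal.

These data therefore do not give a typical time to infection. Report: "Envelope-positive foci were first detected at 18 hours, and prevalence reached half its 72-hour value at about 24 hours." To get closer to establishment, sample earlier and detect negative-strand viral RNA by amplified in situ hybridisation or strand-specific RT-qPCR.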